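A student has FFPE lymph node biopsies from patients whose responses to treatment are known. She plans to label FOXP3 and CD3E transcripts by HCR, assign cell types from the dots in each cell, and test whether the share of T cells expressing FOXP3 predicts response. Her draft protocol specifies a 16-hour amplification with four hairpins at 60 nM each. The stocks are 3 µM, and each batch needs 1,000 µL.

Dots in an HCR image can come from hairpins that never met a probe, particularly when plentiful hairpin is incubated overnight.

Question 1: How could this affect her predictor?

Answer: Stray dots can push FOXP3-negative T cells over the threshold. Because true positives are a minority, even occasional errors can distort their share and obscure a relationship with response.

Question 2: What should she change, and why is a shorter incubation less attractive?

Answer: She should try 6 nM per hairpin for the same 16 hours. Less time would also weaken genuine dots in an already autofluorescent specimen. Each stock contributes 6 × 1,000 / 3,000 = 2 µL, so the four hairpins go into 992 µL of buffer after separate heating and cooling.

Question 3: What must she establish before staining the cohort?

Answer: She must show that the dilution suits her biopsies, since its advantage rests on a single laboratory's experience. She should compare neighboring sections at 6, 20 and 60 nM, count false dots in a no-probe control for each, and proceed with the least hairpin that preserves known positive cells.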